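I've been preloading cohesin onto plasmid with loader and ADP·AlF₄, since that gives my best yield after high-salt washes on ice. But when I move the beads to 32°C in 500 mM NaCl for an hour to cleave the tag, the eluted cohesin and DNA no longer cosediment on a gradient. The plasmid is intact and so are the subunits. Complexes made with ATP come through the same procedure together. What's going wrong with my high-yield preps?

Most likely, much or all of your AlF₄ yield is a clamped intermediate, since completing loading takes ATP hydrolysis. ADP·AlF₄ holds the heads engaged, with DNA enclosed between the loader and Smc3. That enclosure survives cold washes but comes apart during an hour in warm salt, so your cleavage step removes it while sparing rings loaded with ATP.

To check, split washed ATP and AlF₄ preps between ice and 32°C for an hour in cleavage buffer without protease. Include a warm AlF₄ sample with Mg²⁺, ADP, AlCl₃ and NaF at loading concentrations, then measure released DNA. Loss on warming from only the AlF₄ prep points to a clamp, even if added analog fails to rescue it. Linearization won't distinguish the states, since both release cut DNA.

For the next prep, I'd consider these in order:

1. Use ATP if you need stably loaded rings. Recover yield by scaling up or extending loading to 60 to 120 minutes.
2. Try a chase by washing out the analog in low salt, then adding 1 mM Mg·ATP and fresh loader for an hour. It may not beat ATP alone.
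3. If you want the trapped state, cleave overnight at 4°C with extra protease in 50 to 100 mM NaCl, keeping the analog present through the gradient.

Compare future yields after an hour at 32°C in 500 mM NaCl, since that better reflects completed loading and predicts what will survive elution.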